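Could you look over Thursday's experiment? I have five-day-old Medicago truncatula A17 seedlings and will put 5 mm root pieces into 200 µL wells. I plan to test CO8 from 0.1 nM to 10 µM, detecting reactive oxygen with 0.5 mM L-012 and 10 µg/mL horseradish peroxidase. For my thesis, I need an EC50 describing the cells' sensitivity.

Your roots' chitinases can break down about half the CO8 in the first 10 minutes, so this design risks understating sensitivity.

Split Thursday's plate. Soak one half in 1 mM acetazolamide for 30 minutes and the other in matching DMSO, aiming for 0.1% and checking dissolution. Replace with your CO8 detection mix, crucially including 1 mM acetazolamide again for the treated half, and read immediately. Slower digestion should give you more signal. Fit the halves independently and present both EC50s, treating the inhibited one as the better, though still imperfect, estimate.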